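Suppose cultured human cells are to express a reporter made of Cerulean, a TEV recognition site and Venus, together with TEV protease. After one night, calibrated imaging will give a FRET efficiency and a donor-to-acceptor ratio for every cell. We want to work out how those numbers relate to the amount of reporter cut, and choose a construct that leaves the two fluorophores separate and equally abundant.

Let E₀ be the efficiency without protease, and let u be the fraction of donors still linked to an acceptor. Freed donors contribute essentially no FRET, so the donor-averaged efficiency is E = uE₀, and the cleaved fraction is 1 − E/E₀.

Each fusion supplies one donor and one acceptor. If donors persist and a fraction s of released acceptors survives, the donor-to-acceptor ratio is R = 1/[u + s(1 − u)]. Our goal therefore requires both E near zero and R near one.

Assuming that overnight co-expression makes u zero fails. With a canonical site directly before Venus, these cells retain more than half of E₀ even at high protease doses, and R rises above one. Trying to raise s with methionine at P1′ nearly abolishes cleavage, leaving u near one.

Glycine at P1′ followed directly by FLAG brings u near zero and preserves the acceptor, with much less protease plasmid. So build that junction, transfect about 500,000 cells with 100 ng of each plasmid, and take E₀ from a reporter-only well.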